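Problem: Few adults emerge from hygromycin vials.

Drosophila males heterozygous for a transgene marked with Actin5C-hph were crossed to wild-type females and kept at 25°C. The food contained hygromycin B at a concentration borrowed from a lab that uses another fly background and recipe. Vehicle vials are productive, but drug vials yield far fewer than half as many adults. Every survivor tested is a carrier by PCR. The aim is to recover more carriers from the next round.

Titrate the drug as usual. Carrier loss can reflect missing induction when Hsp70 drives resistance, since basal expression can cover G418, puromycin or blasticidin yet leave hph needing repeated 37°C heat shocks, depending on insertion site. Here, however, hph is driven by Actin5C, a constitutive promoter, so heat shock should not help. Stay at 25°C and test both the cross and your own non-carriers across lower doses and vehicle. Choose the lowest dose that kills all non-carriers. Aim for about half the vehicle yield, and confirm the survivors by PCR.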